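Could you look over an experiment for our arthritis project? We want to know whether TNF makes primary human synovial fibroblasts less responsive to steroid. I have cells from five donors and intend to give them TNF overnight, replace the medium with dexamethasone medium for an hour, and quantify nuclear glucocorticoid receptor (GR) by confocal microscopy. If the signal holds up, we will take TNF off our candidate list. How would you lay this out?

A nuclear GR measurement can depend on what is in the medium during the steroid hour as well as on what came before. In A549 lung cancer cells, overnight IL-1β cuts the signal by about 30% when it remains for the challenge, yet leaves no clear deficit after a switch to steroid alone. That does not establish how TNF acts in fibroblasts, but it is a reason to check before a washout result removes a candidate.

1. Split each donor's cells into three arms and run them together. One gets steroid only. The second gets overnight TNF and then steroid alone. The third gets overnight TNF and then steroid plus TNF at the same concentration. This third arm is the essential addition.
2. Include vehicle and TNF-only controls. Change the medium in every well at the same times, so that handling cannot explain a difference.
3. Fix after the one-hour challenge and image with constant settings. Confirm that steroid alone raises nuclear GR above vehicle.
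4. Measure nuclear, cytoplasmic and total GR, because a dim nucleus could reflect less receptor as well as poorer transport.
5. For each donor, score each arm as 100 × its nuclear intensity / steroid-only nuclear intensity. Do not assume the A549 effect size for your cells.
6. Subtract the washout score from the continuous score within each donor, and report the mean difference with a confidence interval. Finding one arm significant and the other not is no substitute for this direct comparison.
7. Choose the schedule. Stronger inhibition in the continuous arm means TNF belongs in future challenge media. Similar inhibition in both means the effect survives washout. With none in either, verify the activity and dose of your TNF.

Keep TNF on the candidate list until you have tested it with exposure running through both phases.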